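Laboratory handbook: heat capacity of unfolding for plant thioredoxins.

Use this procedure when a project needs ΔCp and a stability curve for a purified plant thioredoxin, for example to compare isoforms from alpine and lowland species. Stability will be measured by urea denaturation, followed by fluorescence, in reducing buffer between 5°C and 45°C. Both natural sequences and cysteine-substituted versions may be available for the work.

1. Measure the exact construct you intend to describe. A convenient substitute can behave differently in the cold. In wild-type E. coli RNase H1, apparent ΔG levels off below 15°C despite reducing agent, while variants lacking C63 behave normally. That finding comes from guanidinium chloride CD melts at pH 5.5 with 1 mM TCEP. It does not establish a plateau or a cutoff for thioredoxins.

2. Run replicates at 5°C and 10°C, and cover five or more warmer temperatures in the same buffer. The warmer series must define a curve unaided, and the replicates distinguish a consistent departure from scatter.

3. Obtain ΔG in water from each melt. Use a two-state fit with ΔG(urea) = ΔG(water) − m[urea], treating baselines consistently so that temperatures are comparable.

4. Fit the warmer values first. Use ΔG(T) = ΔHm(1 − T/Tm) − ΔCp[(Tm − T) + T ln(T/Tm)], with absolute temperatures, melting point Tm and melting enthalpy ΔHm. Starting with every point would let any cold plateau flatten the curve, lowering ΔCp while partly disguising itself.

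5. Compare the cold replicates with this fit's prediction interval. This tests for a deviation and says nothing about whether a cysteine causes it. A plateau can escape notice if the warmer points share the distortion or the interval is wide. Add warmer measurements when the prediction is too loose to be useful.

6. Retain a flat region around the peak if the residuals have no trend. Every ordinary stability curve has one.

7. Choose the final range. If the cold replicates follow a well-constrained curve, fit everything, because real cold destabilization helps determine ΔCp. If they lie consistently outside the interval, start by excluding them, record them separately, and report ΔCp with and without them.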